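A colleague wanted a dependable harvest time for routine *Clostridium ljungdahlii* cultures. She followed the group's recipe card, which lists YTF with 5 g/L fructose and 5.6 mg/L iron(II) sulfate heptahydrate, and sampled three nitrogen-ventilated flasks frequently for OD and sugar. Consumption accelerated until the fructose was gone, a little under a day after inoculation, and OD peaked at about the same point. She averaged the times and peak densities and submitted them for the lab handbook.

Accept her averages, and record their spread, the inoculum and the recipe beside them. Such figures understate this organism when YTF is used without added iron. Sugar use then levels off early, batches last roughly double the time, and over a third of the attainable biomass is lost, even though replicates match and fructose eventually vanishes. That pattern warrants a trace nutrient test before any appeal to pH. Her recipe already adds 20 µM iron, and consumption sped up to the end, so no further medium testing is needed.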